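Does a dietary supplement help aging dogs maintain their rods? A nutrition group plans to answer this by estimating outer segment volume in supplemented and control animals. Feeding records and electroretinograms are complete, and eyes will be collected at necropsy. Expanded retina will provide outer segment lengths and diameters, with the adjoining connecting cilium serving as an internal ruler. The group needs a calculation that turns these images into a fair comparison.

Each measured dimension is the native dimension multiplied by the expansion factor E and by any preparation distortion. For a cylindrical outer segment with measured length L and diameter D,

estimated volume = πD²L/(4E³) = true volume × a²b,

where a and b describe distortion in width and length. Thus, 20% extra width alone inflates volume by 44%, which could obscure a dietary effect.

Estimate E as the cilium's acetylated tubulin width divided by 201 nm, a mouse value assumed to be conserved. Expect roughly 3.8. This cannot correct a or b, because the customary 15-minute fixation deforms canine outer segments while sparing cilia.

Distortion must therefore be reduced at the bench. Fix every eyecup for 3 hours in 4% paraformaldehyde and another 24 hours in 2%, retaining the 90-minute, 95°C SDS denaturation. Shape improves while E stays essentially unchanged.

That improvement is known only qualitatively, so a and b may still differ from one. Check rhodopsin-labeled outlines against unexpanded sections in both groups before comparing volumes between animals.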